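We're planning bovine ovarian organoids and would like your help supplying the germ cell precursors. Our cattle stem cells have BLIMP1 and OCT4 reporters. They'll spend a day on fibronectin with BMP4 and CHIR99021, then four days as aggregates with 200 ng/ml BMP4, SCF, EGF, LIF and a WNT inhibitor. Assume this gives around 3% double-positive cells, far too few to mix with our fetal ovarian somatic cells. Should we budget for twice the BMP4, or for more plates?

Before buying either, find out whether your aggregates do better with no BMP4. Once cells have had BMP4 and CHIR99021, a further dose can suppress primordial germ cell-like cells (PGCLCs), and doubling it could then take you the wrong way. This isn't established for cattle, so here is how to test it.

1. Prepare Advanced RPMI 1640 with 10% knockout serum replacement, 1× nonessential amino acids and 1× GlutaMAX as a starting base.
2. Preinduce a single batch for 24 hours on fibronectin, adding 10 ng/ml BMP4, 6 µM CHIR99021 and 10 µM Y-27632.
3. Make aggregation medium from the base plus 100 ng/ml SCF, 50 ng/ml EGF, 10 ng/ml LIF, 10 µM Y-27632, 2.5 µM endo-IWR1, 10 µM forskolin and 10 µM bpV(HOpic). Keep IWR1 and forskolin in every arm.
4. Divide it three ways, with no BMP4, a middle dose such as 50 ng/ml, and 200 ng/ml. Put 6,000 cells in each low-attachment U-bottom well.
5. Analyse on day 4. Undifferentiated cells define the BLIMP1 gate, and cells lacking reporters define the OCT4 gate. The arm without BMP4 is a candidate for production and must never serve as your negative control.
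6. Count live cells per aggregate and multiply by the double-positive fraction. Compare this yield as well as the percentage, because organoids need a set number of PGCLCs.
7. Check sorted cells for SOX17, TFAP2C and OCT4 protein.

Should all three arms be poor, work on preinduction and WNT inhibition before you commit ovarian tissue. Should an arm with BMP4 lead, stay with that dose. Should the zero arm lead, with the right markers, reproduce it and make it your routine. Then divide the PGCLCs you need by the winning yield per aggregate, allow for sorting losses, and order plates accordingly.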